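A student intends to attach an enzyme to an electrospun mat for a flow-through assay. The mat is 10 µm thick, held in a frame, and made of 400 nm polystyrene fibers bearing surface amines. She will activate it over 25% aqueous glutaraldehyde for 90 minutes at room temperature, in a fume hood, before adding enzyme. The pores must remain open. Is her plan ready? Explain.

Model answer: Thin fibers will meet a vapor that delivers water along with the reagent. If water softens a fiber, it can flow into its neighbors and close the gaps. Gelatin can do this, and is therefore treated on a thick sacrificial mat of polyvinylpyrrolidone, which probably acts as a moisture sink and later washes away.

Such fusion requires a polymer that water softens. Polystyrene absorbs almost none and stays glassy at room temperature, and amines on its surface do not change its interior. Humidity therefore cannot make these fibers flow. She should activate the framed mat as planned, rinse it, and couple the enzyme.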